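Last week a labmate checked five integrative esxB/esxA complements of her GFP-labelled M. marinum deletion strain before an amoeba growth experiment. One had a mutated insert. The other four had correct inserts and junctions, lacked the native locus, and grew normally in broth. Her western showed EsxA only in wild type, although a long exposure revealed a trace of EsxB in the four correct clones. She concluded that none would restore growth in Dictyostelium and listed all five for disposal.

Only the clone with the mutated insert should go. A correct complement can reach approximately wild-type growth with no visible EsxA, probably because the bacteria need far less protein than the blot does to give a band. The trace of EsxB also hints that EsxA is being made, since the two are coexpressed. Her provisional forecast should be rescue.

She should keep the four, name two or three before any infection, and present results for each. Alongside wild type and the deletion strain, with comparable starting loads, she should track GFP at 25°C for around 72 hours on at least three independent occasions. Fold change at a prespecified hour then goes into (complement − mutant)/(wild type − mutant). Repeated values approaching one validate the control, with the western reported as a separate observation.

The published basis is narrow, so success is not assured for every clone. If one stays near zero, she should check its PDIM envelope lipid by thin-layer chromatography before blaming low EsxA.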